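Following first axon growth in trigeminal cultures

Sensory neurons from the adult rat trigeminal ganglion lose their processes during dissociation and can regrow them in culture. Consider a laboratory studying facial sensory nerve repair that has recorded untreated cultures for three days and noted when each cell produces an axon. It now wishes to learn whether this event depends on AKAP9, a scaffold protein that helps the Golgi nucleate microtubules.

The usual first choice is to express the AKAP9 fragment that displaces the native protein from the Golgi. In dorsal root ganglion neurons, this suits measurements at roughly 24–36 hours, but viability declines too far for extended imaging. Cell death then exaggerates initiation failure, and weakly expressing cells may dominate the survivors.

Long recordings should instead use CRISPR knockout with a fluorescent marker. Freshly dissociated cells receive membrane GFP and BFP-marked Cas9 targeting AKAP9, alongside a non-targeting control. Imaging at 10–20 minute intervals should span the normal onset of growth. The outcome, scored blind for each animal, is the proportion of viable, initially axonless neurons that form a sustained axon. Deaths are reported separately and should be no more frequent than in controls.

In dorsal root ganglion cultures, knockout reduces AKAP9 by 48 hours and blocks initiation through 64 hours. These timings have modest support and cannot be assumed for trigeminal cells, so parallel staining and a survival pilot are necessary. Short fragment assays remain valuable for attributing an effect specifically to the Golgi pool.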